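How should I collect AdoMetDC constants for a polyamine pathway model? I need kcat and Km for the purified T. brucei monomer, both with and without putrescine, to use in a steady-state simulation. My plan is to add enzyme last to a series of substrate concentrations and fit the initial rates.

Add substrate last instead. The enzyme is reported to show full activity with putrescine after a warm preincubation, which does not change its activity without putrescine. Adding enzyme last risks building too weak a response into your model.

Keep 20–40 µM enzyme in assay buffer at pH 7.2 for 2 h at 37°C, with and without 4 mM putrescine. Then start both substrate series and fit them separately. Putrescine should raise the wild-type monomer's kcat/Km roughly twentyfold over the equally incubated control. Use those constants in the model, annotated with the incubation conditions.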